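Anyone measuring how the proteins SpyCatcher and SpyTag bond would assume that boiling in detergent ends the reaction. Yet leftover partners can apparently keep joining in storage, possibly through refolding, so a later gel exaggerates coupling.

Similarly, the chitin fragment CO8 does not stay intact on roots. Their enzymes shorten it within minutes, making the response understate their sensitivity. Both samples keep changing after the experimenter considers them settled.

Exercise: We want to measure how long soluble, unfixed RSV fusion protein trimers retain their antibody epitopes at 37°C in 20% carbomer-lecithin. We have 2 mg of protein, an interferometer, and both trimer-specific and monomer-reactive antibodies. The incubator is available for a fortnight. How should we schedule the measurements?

Solution: The protein stays in a potentially reactive mixture until it is read. Like CO8, it may decay early, leaving weekly readings blank. Like the boiled sample, an aliquot saved for later may keep changing, which here would understate its lifetime.

Thermostable, unfixed HIV Env trimers can lose all detectable binding in this adjuvant within three days at 37°C, although about half survives a week in saponin complexes. Apex and CD4-binding-site signals vanish together. The mechanism is unknown, and RSV protein may differ, so pilot for early, complete loss. Sample at 0, 2, 6, 12, 24, 48 and 72 hours and measure promptly, with native gels. Compare each antibody with its own untreated response, and extend the schedule only if binding persists.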